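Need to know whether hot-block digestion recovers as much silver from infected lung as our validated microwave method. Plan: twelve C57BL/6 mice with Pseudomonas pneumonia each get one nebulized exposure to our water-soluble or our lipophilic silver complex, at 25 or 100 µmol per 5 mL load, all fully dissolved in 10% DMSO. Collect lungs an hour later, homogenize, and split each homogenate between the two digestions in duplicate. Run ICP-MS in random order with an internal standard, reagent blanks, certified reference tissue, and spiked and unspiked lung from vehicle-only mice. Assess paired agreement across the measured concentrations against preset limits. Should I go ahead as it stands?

What I have to consider is whether the two digestions could agree while both were wrong. Lung contains plenty of chloride, and silver chloride can drop out of a nitric acid digest or be lost on dilution, so two low results might look like a match. But my microwave method is validated, and the certified tissue and spiked lung give me known amounts to recover. A shared loss would show there, while a loss confined to the hot block is exactly what I am trying to detect.

A fresh spike might also be easier to recover than silver that has spent an hour binding to thiols, bacteria and neutrophil debris, particularly if the lipophilic complex sits in fat that the hot block digests poorly. That would worry me if spikes were my only evidence. My main comparison, though, uses infected lungs dosed in life with each complex, so the difficult material is already being tested.

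Could I get apparent agreement simply because hardly any silver arrives? The lower load contains about 2.7 mg, assuming one silver per complex. Even if only a hundredth of a percent reached the lungs, that would be about 270 ng, comfortably measurable by ICP-MS after splitting four ways. Both complexes are fully dissolved, so I am not relying on a suspension to nebulize. Unequal deposition or clearance would merely spread the concentrations, which helps, since each lung is compared with itself.

Finally, leftover carbon in hot-block digests could shift the instrument response, and silver carryover could flatter a poor recovery. The internal standard and lung spikes address the former, while blanks and random order address the latter. Duplicates will show how much of any disagreement is just aliquot scatter, and twelve pairs should reveal a substantial bias against my preset limits.

I cannot tell yet whether the hot block will pass, but I am confident this is a fair test of it. I will go ahead as planned.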